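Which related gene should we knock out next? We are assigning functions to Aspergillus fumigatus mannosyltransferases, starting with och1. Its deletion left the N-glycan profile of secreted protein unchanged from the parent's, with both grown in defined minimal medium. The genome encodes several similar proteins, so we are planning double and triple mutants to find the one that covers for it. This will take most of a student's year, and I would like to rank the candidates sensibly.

Most people would start with the closest homologue, but that assumes something is compensating for Och1. Your traces do not show this. In minimal medium even the parent lacks detectable Och1-dependent glycans, so you could spend a year explaining a match caused by the medium.

First compare parent, mutant and a gpdA-driven complement in both Sabouraud broth, where wild type makes these glycans, and minimal medium. Three days at 37 °C is a workable start. Keep to one broth batch and process an uninoculated control. Profile total secreted protein, reading well past a Man9 standard.

Then let the outcome set the project. Parental peaks that are absent from mutant and control, and rescued by complementation, give you a single-gene phenotype to confirm by mass spectrometry and mannosidase digestion. Extra peaks confined to the complement mean that Och1 is functional and more media deserve a try. That could happen, since the Sabouraud response is established in just one background. Multiple knockouts become worthwhile if all three strains still match and you have verified expression.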